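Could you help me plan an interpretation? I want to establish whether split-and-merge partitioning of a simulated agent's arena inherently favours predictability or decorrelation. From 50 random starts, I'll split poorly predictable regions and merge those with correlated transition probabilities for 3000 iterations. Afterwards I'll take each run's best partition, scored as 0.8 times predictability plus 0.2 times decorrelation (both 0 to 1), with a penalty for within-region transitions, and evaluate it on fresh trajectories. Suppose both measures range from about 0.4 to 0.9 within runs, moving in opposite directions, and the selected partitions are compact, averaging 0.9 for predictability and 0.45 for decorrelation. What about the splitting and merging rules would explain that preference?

Two processes shape the reported partitions: the split and merge rules generate candidates, and the score chooses among them. A preference can be attributed to the rules only if the choice does not already account for it.

Here both measures span about 0.5 and move in opposite directions, so their weights compete on equal scales. Ignoring the penalty, a partition with predictability 0.9 and decorrelation 0.45 scores 0.81, while one at the opposite end, with 0.4 and 0.9, scores 0.50. Reversing the weights gives 0.54 and 0.80, and the winner switches. The weighting would be harmless if one partition were nearly best on both measures, but the observed trade-off says otherwise. With a roughly straight trade-off, the switch occurs near equal weights, so 0.8 selects the predictable extreme almost automatically. Fresh trajectories confirm that those partitions really are predictable, but do not undo their selection.

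Compactness has the same difficulty. Compact regions tend to have more consistent successors, so selecting for predictability can select for compactness too. The penalty on within-region transitions also affects size and shape, and its contribution cannot be sized without its coefficient.

Nothing about the splitting and merging rules is therefore needed to explain this result. The likeliest explanation is the 0.8 weighting, and the runs themselves show that the rules visit both ends of the trade-off. To test for an inherent bias, save the partitions throughout each run and examine where the unselected ones spend their time after the initial transient, compared with random splitting and merging at matched region counts. Then plot the trade-off frontier and reselect with weights from 0 to 1, with and without the penalty, tracking compactness as well. Since the score is applied afterwards, this needs no new optimization if the histories are saved. Until then, the supported claim is that a predictability-weighted score selects compact, predictable partitions.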